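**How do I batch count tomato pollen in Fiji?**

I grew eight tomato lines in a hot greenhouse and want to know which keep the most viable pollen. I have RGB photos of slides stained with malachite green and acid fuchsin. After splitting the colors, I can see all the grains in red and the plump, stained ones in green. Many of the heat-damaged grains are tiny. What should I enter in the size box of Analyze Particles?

Work out that entry separately for each channel. Your tiny grains need a low minimum in red, but copying it into green also admits small stained fragments.

In certain grapevines, viable pollen carries fuchsin-stained blebs, probably leaked cytoplasm, that show only in green. With f counted blebs per viable grain, your answer is multiplied by 1 + f. A tomato line that did this could look falsely heat tolerant, however many photos you took. I don't know whether yours do, so inspect all eight.

Measure some aborted grains, viable grains, and any blebs by hand. Start the red range below your tiniest aborted grain, and start the green range just below the smallest viable grain across the lines. Leave the upper limits roomy.

Threshold each channel, dilate, fill holes, erode, and watershed. Pool about 1,000 grains per sample and take 100 × green / red.

Tomato needs its own validation, so view the outlines and compare with manual percentages line by line. If blebs and viable grains overlap in area, score those lines yourself.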